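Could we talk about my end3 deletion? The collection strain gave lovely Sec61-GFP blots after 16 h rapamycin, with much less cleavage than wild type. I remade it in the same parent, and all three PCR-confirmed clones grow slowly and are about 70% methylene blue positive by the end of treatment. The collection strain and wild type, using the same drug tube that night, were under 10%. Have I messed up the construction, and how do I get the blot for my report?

Your construction is probably fine. Fresh end3Δ cells grow poorly and die in overnight rapamycin. The collection strain has probably acquired a suppressor, which can restore fitness while leaving the ER-phagy defect.

1. PCR the collection strain for both junctions and the END3 ORF, and check that your clones lack the ORF too. Spot everything at 25 and 37°C. If only your clones struggle at 37°C, suspect suppression.
2. Grow your clones from early frozen stocks at 25°C, since passaging selects suppressors. Sample at 0, 2, 4, 6, 8 and 16 hours of rapamycin alongside wild type and, ideally, atg1Δ, scoring methylene blue each time.
3. Blot the latest point with about 90% survival and clear wild-type cleavage. Harvest 2 to 5 OD units into TCA, heat in sample buffer at only 37 to 50°C because Sec61 aggregates, and quantify free GFP over total GFP.
4. Add END3 on a centromeric plasmid. Rescue clears your construction, while backcrossing the collection strain tests for a suppressor.

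Cleavage is slow, so there may be no usable window. Plan on depleting End3 and its partner Pan1 with auxin degrons (250 µM auxin for 90 minutes, then 200 ng/mL rapamycin), confirming depletion and including vehicle and no-degron controls. This can still kill overnight, so score the percentage of Atg11 puncta colocalizing with Atg40 at 0 and 3 hours. A defect blunts the normal rise. That reports only an early step, so get a 16 hour blot from a milder pathway mutant such as myo5Δ.

For the report, show both strains with their viability and call the original defect unconfirmed. A 16 hour blot of your clones would be uninterpretable with 70% dead.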